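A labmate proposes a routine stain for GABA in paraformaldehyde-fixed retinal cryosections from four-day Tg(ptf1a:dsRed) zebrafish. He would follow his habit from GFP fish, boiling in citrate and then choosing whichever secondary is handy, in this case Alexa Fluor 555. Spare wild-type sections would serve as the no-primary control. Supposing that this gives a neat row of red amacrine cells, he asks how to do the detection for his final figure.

The weak point is the habit carried over from GFP. Boiling quenches that protein, but DsRed in these sections can keep fluorescing, and it is expressed in the very cells he expects to stain. His neat row might look the same with no antibody at all. Adding lithium borohydride would not settle matters, since DsRed can survive that too.

Other labs' results are mixed, so he should find out what happens on his own slides. He needs pictures of an unstained transgenic section before and after his usual boil, taken at the exposure intended for the figure. A non-transgenic sibling boiled with it supplies the background level. Red is available for GABA only if the two treated sections look alike, and that verdict holds only for this line, age, fixation and heating.

He should also replace the wild-type no-primary control with a transgenic one, which can actually show residual DsRed.

Unless the test clears the red channel, he should make the figure with GABA in far-red and present any remaining red as the ptf1a marker.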